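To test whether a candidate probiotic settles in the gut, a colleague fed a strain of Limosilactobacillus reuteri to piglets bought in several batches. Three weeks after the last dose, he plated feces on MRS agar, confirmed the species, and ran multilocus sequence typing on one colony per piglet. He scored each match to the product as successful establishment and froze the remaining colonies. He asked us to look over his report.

The report supports carriage of that sequence type, with its origin unconfirmed. Piglets commonly harbor L. reuteri, and different strains can share the few conserved genes used for typing. If a matching resident kept the probiotic out, the piglet would still be scored as a success. This mistake can occur in purchased mice carrying ST8 Staphylococcus aureus, although that evidence is incidental and gives no rate for piglets.

The main repair is to type the frozen colonies more finely. He should compare their whole genomes with the product strain, or use a PCR marker validated to distinguish it from residents. He also needs several colonies per animal, since n random picks miss a strain at frequency f with probability (1 − f)^n. He can then report the proportion of piglets with confirmed probiotic, and estimate burden as total CFU times the matching fraction.

Next time he should culture every batch before feeding, save the residents for comparison, and analyze carriers separately. Undosed batchmates in their own pens should remain negative for the product strain.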